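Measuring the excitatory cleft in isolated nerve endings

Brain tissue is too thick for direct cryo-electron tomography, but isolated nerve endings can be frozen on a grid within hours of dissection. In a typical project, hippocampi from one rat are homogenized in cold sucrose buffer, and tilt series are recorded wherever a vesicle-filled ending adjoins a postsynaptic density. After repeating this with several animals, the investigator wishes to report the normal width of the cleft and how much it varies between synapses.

The most consequential decision is which endings to average. A synaptosome retains only an open patch of postsynaptic membrane, and its cleft can be about 30% wider than an intact one, roughly 40 nm instead of 31 nm. A synaptoneurosome has a sealed postsynaptic compartment and tends to remain near 32 nm. Neither vesicle size nor a well-preserved density distinguishes them, so averaging all the good-looking endings can inflate both the width and its spread.

1. Preserve both populations. Centrifuge the homogenate at 800 g for 10 minutes and make grids from the supernatant. The sealed endings then serve as a control of identical age, buffer and imaging history.
2. Classify before measuring. Inspect the postsynaptic membrane slice by slice. Record it as sealed if it encloses a compartment, open if it ends in free edges, and uncertain if its course cannot be followed.
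3. State your landmarks. The distance between bilayer centers exceeds the gap between facing surfaces by about 4–5 nm.
4. Tabulate the count, mean and standard deviation of each class. A combined mean is approximately 32 + 8f nm, where f is the open fraction, and so shifts whenever the mixture does.
5. Find the open-minus-sealed difference for each animal's preparation, and confirm that it is reproducible.
6. Measure intact synapses, such as those of cultured neurons, in the same way. Take native distances from these or from sealed endings that match them. When both isolated classes disagree with the reference, review buffers, tissue source and measurement settings.

Synaptosomes are still valuable for receptor averaging and postsynaptic organization, being thinner and less crowded.

The ordering of these widths is more dependable than their values. The evidence is sparse, concerns excitatory endings frozen directly in low-salt sucrose with EDTA, and leaves the mechanism untested. Step 5 reveals whether widening occurs under your conditions.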